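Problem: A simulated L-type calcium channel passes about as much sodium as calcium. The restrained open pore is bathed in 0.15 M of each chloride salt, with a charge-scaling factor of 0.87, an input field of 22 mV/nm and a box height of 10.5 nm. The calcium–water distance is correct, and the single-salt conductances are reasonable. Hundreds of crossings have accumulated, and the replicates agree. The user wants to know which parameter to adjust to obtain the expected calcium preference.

Lower the field to about 10.9 mV/nm and repeat the mixture runs before changing the force field. The effective voltage is fELz, so the present setting gives 0.87 × 22 × 10.5, or about 200 mV. The new one gives about 100 mV.

This pore selects because bound calcium obstructs sodium. At 200 mV, a model that is strongly selective at 100 mV can pass the two ions almost equally. Agreement among replicates cannot reveal this, since they all share the voltage. Retuning calcium binding to repair the ratio could spoil a sound model.

Allow tens of microseconds in total, because calcium will cross only a few times per microsecond. At each voltage, compare filter occupancy and sodium conductance with and without calcium. Conductance is Nq/(tV), for N crossings in time t with unscaled charge q. Strong sodium suppression at the lower voltage indicates a working block. If it remains weak, examine the structure and parameters next.

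List the ratios separately by voltage, with counts and confidence intervals. Thresholds may vary between models, and a simulated collapse does not establish one in real channels.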